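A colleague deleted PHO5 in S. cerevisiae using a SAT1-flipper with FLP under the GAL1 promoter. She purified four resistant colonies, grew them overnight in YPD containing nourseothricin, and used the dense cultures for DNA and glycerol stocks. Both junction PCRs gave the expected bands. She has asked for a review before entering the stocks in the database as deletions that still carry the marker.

The promoter in front of FLP is GAL1, and her cultures were grown on glucose, which represses it tightly in S. cerevisiae. That settles the main question about her procedure.

Selective broth is troublesome when the flipper instead uses the Candida albicans MAL2 promoter, which stays partly active on glucose in this yeast. Strains with that version grow poorly in liquid nourseothricin, possibly because they keep excising the marker, and should be maintained on YPD agar with 10 or 75 µg/mL of the drug. Her construct lacks that promoter, so there is no reason to remake the stocks from plates.

Her workflow was appropriate. She started from purified colonies, maintained selection and checked both ends of the insertion. She should finish with the usual knockout check, a PCR showing that the PHO5 coding sequence is absent, with the parent as a positive control. She can then register the stocks and continue using selective YPD overnights. The database entry should name the promoter and tell users to avoid galactose until they want the marker removed.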